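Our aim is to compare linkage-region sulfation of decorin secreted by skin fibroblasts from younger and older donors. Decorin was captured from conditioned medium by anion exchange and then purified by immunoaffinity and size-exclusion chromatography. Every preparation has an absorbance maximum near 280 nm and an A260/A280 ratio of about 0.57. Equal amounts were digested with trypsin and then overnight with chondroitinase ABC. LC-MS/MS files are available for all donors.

The analysis will use the conventional hexasaccharide search. That choice can fail with crude anion-exchange fractions of medium, where accompanying nucleic acids inhibit the lyase and leave longer stubs. These preparations went through two further purifications, and their absorbance ratio is that of clean protein. Since even modest DNA or RNA contamination would raise it, neither a repeat preparation with nuclease nor an extended series of remnant masses is warranted.

1. We will specify the unsaturated hexasaccharide, 993.2809 Da, as a variable modification of serine, with optional sulfates at 79.9568 Da each and sialic acid at 291.0954 Da.
2. Matches will be inspected for peptide and glycan fragments, with care taken to distinguish sulfate from the nearly isobaric phosphate.
3. Peak areas will be combined over charge states and adducts. Ions formed by sulfate loss in the source will be credited to their coeluting parent.
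4. Each glycoform will be expressed as a fraction of the decorin linkage signal, and the age groups will be compared with the donor as the unit of replication.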